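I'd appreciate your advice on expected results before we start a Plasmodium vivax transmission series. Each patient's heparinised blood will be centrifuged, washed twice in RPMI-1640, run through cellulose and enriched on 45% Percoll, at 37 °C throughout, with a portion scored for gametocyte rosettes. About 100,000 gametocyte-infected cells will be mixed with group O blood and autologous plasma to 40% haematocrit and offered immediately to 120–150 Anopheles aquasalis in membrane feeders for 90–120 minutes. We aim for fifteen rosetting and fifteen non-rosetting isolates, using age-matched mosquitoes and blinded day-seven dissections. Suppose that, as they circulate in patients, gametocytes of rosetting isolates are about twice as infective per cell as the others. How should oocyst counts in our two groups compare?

Washing removes plasma, cellulose retains leukocytes, and Percoll collects the less dense infected cells. The main danger to gametocytes during these steps is premature activation, which is promoted by cooling and rising pH. Working at 37 °C in buffered medium and feeding immediately limits that.

Could the handling still distort your comparison? It will probably cost some infectivity, but a similar proportional loss in both groups leaves their ratio intact. To erase a twofold advantage, it would have to halve the infectivity of rosetting isolates relative to the others. There is little reason to expect that, since every isolate receives the same treatment, and any rosettes disturbed can re-form once red cells and autologous plasma are restored.

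With gametocyte numbers matched, expect roughly twice as many oocysts per mosquito from rosetting isolates, counting uninfected mosquitoes as zeros. The percentage infected should also rise, though by less than twofold, especially if it is already high. Individual isolates will vary widely and the groups will overlap, so analyse the counts with the patient as the unit of replication.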